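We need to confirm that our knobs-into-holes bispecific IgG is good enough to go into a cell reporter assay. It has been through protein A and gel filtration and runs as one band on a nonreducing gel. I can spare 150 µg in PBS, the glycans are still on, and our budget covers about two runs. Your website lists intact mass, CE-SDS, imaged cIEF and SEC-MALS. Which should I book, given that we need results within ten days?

Book intact mass. Your main risk is homodimers or mispaired chains, which are usually too similar in size for CE-SDS or SEC-MALS, while cIEF peaks are hard to assign without standards.

1. Use the first run for intact mass after PNGase F treatment, since glycans complicate assignment. About 50 µg is usually ample. Supply all chain sequences, and confirm deglycosylation, desalting and the ten-day turnaround when booking.
2. If there are two different light chains, use the second for Fab mass analysis, because a double swap has the correct intact mass. Otherwise, choose SEC-MALS with the remainder, as aggregates can falsely activate reporters.

Roughly 95% correct heterodimer and under 2% aggregate is a reasonable target, though mass intensities are only semiquantitative. Be stricter with an anti-CD3 arm, and include target-negative cells in your assay.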